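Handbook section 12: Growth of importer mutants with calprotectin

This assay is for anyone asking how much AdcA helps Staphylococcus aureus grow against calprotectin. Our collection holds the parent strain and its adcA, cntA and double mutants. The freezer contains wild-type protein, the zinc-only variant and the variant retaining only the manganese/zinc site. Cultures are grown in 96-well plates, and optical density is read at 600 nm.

1. Thaw wild-type protein for the main series. The zinc-only variant frees manganese and iron, which probably hinder zinc uptake by staphylopine. It can thus create an adcA defect that is absent with native protein, despite binding half as much zinc.

2. Prepare 38% tryptic soy broth in buffer, with about 2 mM calcium and 1 µM each of added manganese and zinc. Do not top up the manganese, because an excess could recreate the interference.

3. Cover doses from no effect to strong inhibition of the parent, since a single dose can miss a defect.

4. Subtract blanks and find R, the treated density divided by the untreated density, to correct for baseline growth. Record 1 − R(mutant)/R(parent) by protein and dose.

5. If the adcA mutant matches the parent, examine the other mutants. A double mutant growing worse than both singles reveals overlapping functions.

6. If stocks permit, run both variants at the same concentration to match zinc capacity. A defect peculiar to the zinc-only variant implicates the freed metals, although that mechanism remains unproven.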